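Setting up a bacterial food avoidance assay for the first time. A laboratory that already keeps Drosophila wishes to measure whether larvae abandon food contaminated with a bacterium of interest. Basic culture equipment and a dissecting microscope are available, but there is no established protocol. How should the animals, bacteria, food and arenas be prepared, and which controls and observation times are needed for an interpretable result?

Place larvae on contaminated food and count how many leave over time. Use nutrient plates, since plain agar or agarose can erase avoidance of Erwinia carotovora (Ecc15). Overnight cells apparently need fresh nutrients to become repellent, and yeast paste isn't enough.

- Collect eggs for four hours and rear at 25°C. Use rinsed, age-matched second or early third instars, since older larvae wander naturally.
- Pellet an overnight culture, resuspend in PBS to an OD600 near 100, and mix 1:1 with yeast paste. Pilot lower doses too.
- Center 100 µl on a covered 60 mm LB agar plate, leave 30 minutes at room temperature, and add 40 to 50 larvae.
- Include buffer-only food, heat-killed and harmless bacteria at matching density, and Ecc15 as a positive control, all on LB.

Run three plates per condition on three days, in darkness. Count larvae off the food, including those on lids, every 15 minutes initially, then hourly to six hours, scoring blind and recording deaths separately. If controls leave, check for drying or overly old larvae. Other bacteria may behave differently, so vary substrate and duration before accepting a negative.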